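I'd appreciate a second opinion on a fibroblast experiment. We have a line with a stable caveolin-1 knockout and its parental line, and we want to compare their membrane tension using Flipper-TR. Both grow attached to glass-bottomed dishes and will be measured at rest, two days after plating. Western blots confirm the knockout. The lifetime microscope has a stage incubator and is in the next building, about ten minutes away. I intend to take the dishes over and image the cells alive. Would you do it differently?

Go ahead and image them alive. A ten-minute journey matters when cells have just been squeezed or shocked and are recovering as you walk. For such experiments, it helps to stain first and fix during the response, with a fixed osmotic control to show that the difference survived. You are comparing resting cells of two stable genotypes, so there is no fading response to catch.

Carry the dishes in a warm box and let them equilibrate at the facility. Stain each with 1 µM Flipper-TR for 40 minutes at 37 °C, staggering the starts so that incubation times match. Use the same medium, confluence, focal height and acquisition settings, and alternate between the lines. Fit membrane decays with two exponentials, keep the component that accounts for most photons, and repeat on independent platings. A spare dish given hypotonic medium on the stage will confirm that the probe responds.

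Word your conclusion carefully, because losing caveolin can alter membrane lipids, and composition affects lifetime as well as tension does.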